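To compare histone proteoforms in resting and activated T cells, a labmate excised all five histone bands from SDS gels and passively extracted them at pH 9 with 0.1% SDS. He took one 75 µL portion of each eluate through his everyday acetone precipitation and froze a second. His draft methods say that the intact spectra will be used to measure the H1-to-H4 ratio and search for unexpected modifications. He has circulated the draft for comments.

Both aims are vulnerable to this cleanup. With basic SDS eluates, acetone favors H4 and can drop H1 below detection, so the ratio could mostly reflect handling. It can also produce peaks in +98 Da steps, which his search might report as modifications. Reactive products of acetone condensation in base are the suspected source. Repeating the precipitation faster or on ice would not be a trustworthy fix.

He should thaw the reserved portions and add 25 µL of 100% (w/v) trichloroacetic acid dropwise to each. At 25%, the acid brings down H1 too, and the pellet can be dissolved again. After 30 minutes on ice, he should centrifuge at 10,000 × g for 10 minutes at 4 °C. Acetone belongs only after this, as two cold 500 µL washes, and must be gone before any basic buffer is added.

This advice rests on little direct evidence, so he should examine a five-histone mixture before and after processing, by gel and MS. Those recoveries will also let him correct his ratio for the acid's bias toward H1.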